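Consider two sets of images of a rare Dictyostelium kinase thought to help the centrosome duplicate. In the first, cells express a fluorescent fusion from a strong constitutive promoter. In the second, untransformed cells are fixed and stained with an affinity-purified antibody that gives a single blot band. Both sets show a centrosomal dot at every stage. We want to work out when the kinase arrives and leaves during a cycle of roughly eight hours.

Tag the endogenous gene and film its product at native expression. The reason follows from what makes each dot:

Fusion signal = normal binding + binding driven by excess protein.

Antibody signal = native kinase + cross-reacting proteins.

Either second term can persist all cycle. Centrosomes are rich in coiled-coil proteins, and one of similar size could share the kinase's band despite affinity purification. Both signals can therefore stay positive when native occupancy is zero, so agreement validates neither. The procedure must remove both terms.

1. To preserve expression, add no promoter to the fusion. Place codon-optimized mNeonGreen and a resistance cassette between the final 500–700 coding base pairs, without the stop codon, and 500–700 downstream base pairs. Transform the linearized construct and verify replacement by genomic PCR.
2. Brightness is molecule number times light per molecule, and only the latter can safely rise. If needed, use two flexibly linked mNeonGreens, encoded differently to limit recombination.
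3. Timing requires landmarks, so coexpress red tubulin. Interphase microtubule breakdown is zero, and spindle elongation marks anaphase.
4. Light perturbs mitosis, so keep log-phase cells overnight in low-fluorescence medium and refresh it with 2 mg/mL ascorbic acid. Take about ten spinning-disk slices, 0.3 µm apart, every 15 seconds. Filming random fields for a couple of hours captures premitotic arrival.
5. Mitosis varies in length, so rescale each appearance or disappearance time t. Use t/A before anaphase and (t−A)/(C−A) afterward, where A is anaphase onset and C is cytokinesis. Negative values precede mitosis. Give means, standard deviations and cell numbers.
6. Tags can do harm, so compare growth, development and mitotic duration with the parent. The positive fraction of unsynchronized cells should approximate the occupied fraction of the cycle.

Favor a healthy knock-in, but call dark stages "not detectable," since faint pools and altered targeting remain possible. Evidence for the cross-reaction explanation is thin, so test it on null or depleted cells where feasible.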